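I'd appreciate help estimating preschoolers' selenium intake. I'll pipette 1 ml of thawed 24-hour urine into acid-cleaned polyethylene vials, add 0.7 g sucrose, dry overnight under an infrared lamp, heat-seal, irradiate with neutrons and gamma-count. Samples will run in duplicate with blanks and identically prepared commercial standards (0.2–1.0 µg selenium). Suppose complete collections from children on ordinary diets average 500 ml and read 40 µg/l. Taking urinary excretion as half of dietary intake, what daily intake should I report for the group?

I'll begin with the amount excreted: 0.5 litres at 40 µg/l gives 20 µg of selenium a day. Before doubling that, I want to consider whether the measurement could be substantially biased.

Could overnight drying drive off selenium that the standards retain? Dimethyl selenide is volatile, but it matters mainly at high exposures and leaves largely in breath. On ordinary diets, urinary selenium is chiefly in nonvolatile forms such as selenosugars, with some trimethylselenonium. Unless the lamp scorches the residue, I would expect losses too small to alter a rounded intake estimate.

I also notice that each vial contains only 0.04 µg, a fifth of the lowest standard. Activation signal is proportional to the number of selenium atoms, regardless of chemical form, so extrapolating downwards is physically reasonable. The practical limitation is a smaller peak above the background from activated urinary salts. It would take a systematic error of 0.01 µg per vial to shift the answer by a quarter. Contamination that large should appear in the blanks, while counting noise mostly averages out across the group. A 0.04 µg standard would usefully document performance there, but I see no reason to adjust a clearly measured peak.

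Dividing 20 µg by 0.5, I would report an estimated mean intake of about 40 µg of selenium per child per day, stating the assumption that half is excreted in urine. For the final figure, I would multiply each child's concentration by their own volume before averaging, since larger collections tend to be more dilute.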